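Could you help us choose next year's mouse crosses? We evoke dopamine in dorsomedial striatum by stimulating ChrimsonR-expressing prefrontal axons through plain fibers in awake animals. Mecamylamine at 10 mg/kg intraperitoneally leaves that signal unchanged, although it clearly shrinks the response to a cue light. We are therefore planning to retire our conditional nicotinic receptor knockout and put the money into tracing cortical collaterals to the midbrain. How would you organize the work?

Keep the knockout line until you have blocked nicotinic receptors directly at the recording site. Your injection can leave optogenetically evoked dopamine intact even when much of it is nicotinic. The cue light shows that the drug was active, but it does not validate the dose for terminal stimulation. Artificial drive might overwhelm a partial block, though that idea is untested.

I would proceed in this order.

1. Prepare mice with optofluid cannulas, which pair a fiber with a drug channel. Your present animals would need added infusion access.
2. Make fresh mecamylamine at 2 µg/µL in sterile saline, filter it, and load a pump-mounted 10 µL gas-tight syringe.
3. Collect about 7.5 minutes of baseline with a stimulus every 30 seconds. Begin with 10 ms pulses at 625 nm and 5.5 mW, delivered singly and in 20 Hz trains of three and ten.
4. Infuse for 10 minutes at 0.06 µL/min, then record again.
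5. Give the same animals matching saline infusions on separate, counterbalanced days to measure rundown and fluid effects.
6. Take peaks within two seconds of stimulation, using a shared mean and standard deviation for both recordings if you z-score. Compare 100 × post-infusion peak / baseline peak between drug and saline at each pulse number.
7. Test whether evoked acetylcholine survives the infusion. This has not been established, and concentrated mecamylamine can also block NMDA receptors.

A loss of somewhat more than half is plausible, although the evidence covers only one concentration in one region. If dopamine falls well beyond the saline loss while acetylcholine holds, your crosses are worth making. Collaterals could explain the remainder, but so could incomplete block or muscarinic signaling, so a residual peak alone should not commit your budget to tracing.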